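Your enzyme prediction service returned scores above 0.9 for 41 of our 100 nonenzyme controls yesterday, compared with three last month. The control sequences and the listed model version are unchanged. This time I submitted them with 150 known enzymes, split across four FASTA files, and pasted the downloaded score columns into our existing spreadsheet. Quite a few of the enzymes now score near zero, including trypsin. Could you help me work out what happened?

My best bet is that the scores became mismatched with the sequences when the columns were pasted in. High-scoring controls together with enzymes near zero suggest swapped rows, which could easily happen with four files. I can't see your jobs or downloads here, but you can check quickly by finding trypsin by its identifier in the original download and submitting it again on its own.

1. If trypsin scores high in both, the spreadsheet is at fault. The files may have been pasted in a different order, the results sorted differently, or a skipped sequence may have shifted later rows. Stack the four untouched downloads in a fresh sheet and match by identifier, using XLOOKUP or an exact join. Check that you have 250 unique identifiers and took the same score column from each file.
2. If it scores low in the download but high alone, check the FASTA file you submitted. Splitting may have paired headers with the wrong sequences, or shortened headers may have created duplicate identifiers. Regenerate the files with short, unique names and resubmit. If the files were correct, suspect a batch handling fault in the service.
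3. If it scores low in both, compare your sequence with its UniProt entry, then resubmit last month's exact control file with the same settings. Different scores from identical input would point to a service change, such as preprocessing, that the model version doesn't reflect.

If the evidence points to the service, send support the job IDs, input files and both months' raw outputs, and hold off using yesterday's scores.

If matching by identifier brings you back to the same three high-scoring controls, and the enzymes recover, you have your explanation and needn't rerun anything. Rebuild all 250 rows, since even plausible scores may belong to another protein, and keep the lookup in place for future submissions.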